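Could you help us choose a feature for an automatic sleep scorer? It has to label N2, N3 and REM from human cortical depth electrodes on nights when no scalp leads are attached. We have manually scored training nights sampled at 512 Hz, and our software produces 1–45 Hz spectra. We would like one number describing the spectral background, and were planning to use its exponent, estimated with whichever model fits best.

Use knee frequency, the point where the spectrum bends, as your main feature. The best-fitting model will probably include a knee, and its exponent is likely to be almost identical across your three classes. The familiar stage rankings come from straight lines, whether broadband or at 30–45 Hz, and neither carries over to that exponent.

1. Compute Welch spectra with 15-second windows.
2. Fit log10 P(f) = b − log10(k + f^χ), allowing up to eight peaks, each 1–12 Hz wide.
3. Give the classifier k^(1/χ), marking values outside 1–45 Hz as unreliable.
4. On held-out patients, compare this feature with χ and with the exponent obtained when k is zero.

A low knee should identify N3 well. REM may lie somewhat above N2, but that difference is uncertain, so allow for extra features such as spindle power. The straight-line exponent may also classify well, largely because a falling knee steepens the line.

These expectations rest on limited evidence about averaged values, so measure accuracy on single epochs before relying on the scorer.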